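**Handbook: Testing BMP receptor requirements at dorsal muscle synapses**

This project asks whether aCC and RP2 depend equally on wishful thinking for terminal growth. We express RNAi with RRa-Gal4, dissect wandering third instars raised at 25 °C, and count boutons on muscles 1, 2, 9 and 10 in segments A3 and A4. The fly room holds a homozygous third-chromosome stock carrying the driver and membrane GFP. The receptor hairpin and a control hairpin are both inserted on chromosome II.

The standard procedure would be to mate driver virgins to hairpin males and dissect their progeny. Its flaw is that every larva receives just one driver-GFP chromosome (D). Treat such third instars as aCC-only, with label on muscle 1. Expect RP2 labeling on muscles 2, 9 and 10 to require two copies. Normal RP2 terminals after an outcross may therefore mean that the hairpin was barely expressed there.

1. **Build U/U; D/D for each hairpin (U), using double balancers.** This allows the hairpin parent to contribute a driver too.
2. **Cross each stock to D/D and dissect U/+; D/D offspring.** Keeping D homozygous is what makes the RP2 comparison possible.
3. **Exclude remaining balancers by Tubby or fluorescence.** Adult markers cannot be scored in larvae. An unmarked backcross is unsuitable because three quarters of its progeny have the wrong genotype.
4. **Give controls the same D dosage.** Both Gal4 and GFP levels can affect the comparison. Muscles 9 and 10 cannot serve as untargeted controls in homozygotes.
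5. **Stain trial fillets for GFP and HRP after rearing to third instar at 25 °C.** Locate RP2 behind aCC in the cord, and log the fraction of hemisegments labeled at each muscle. This check matters because labs report mixed results, and the dosage rule rests on qualitative observations of one recombinant.
6. **Verify knockdown separately in aCC and RP2.** GFP does not establish receptor loss, and its absence does not exclude weak Gal4 activity.
7. **Count only boutons traceable to the chosen neuron.** HRP also stains the other inputs to these muscles.

For a follow-up confined to aCC, cross D/D to U/U, score muscle 1, and use muscles 9 and 10 as staining controls. Compare against equally heterozygous larvae, and remember that RP2 may still have expressed the hairpin in the embryo and first instar.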